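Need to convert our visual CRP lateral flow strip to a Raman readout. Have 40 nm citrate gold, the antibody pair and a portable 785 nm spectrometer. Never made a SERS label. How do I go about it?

I'd coat your gold with a Raman reporter, adsorb the detection antibody and keep your existing strip. DTNB (Ellman's reagent) is an easy first choice, with a strong band near 1335 cm⁻¹.

Add 10 µL of 1 mM DTNB in ethanol to 10 mL of stirring OD 1 gold and leave for 30 minutes. That gives 1 µM; also try 0.5 and 2 µM, since too much crowds out antibody. Spin at 4,000 g for 15 minutes in 1 mL aliquots and resuspend in 2 mM borate, pH 8.5.

Add about 10 µg antibody per mL, incubate for an hour, then block with 0.5% BSA for 30 minutes. Wash twice and resuspend in your usual conjugate buffer. It should stay red, so reduce the reporter if it turns purple.

Run a blank and CRP standards, dry the strips, and start at 10 to 20 mW for 1 to 5 seconds. Average five spots along the test line and plot baseline-corrected peak area against concentration. Measure a bare strip too, because nitrocellulose has a neighbouring band near 1285 cm⁻¹.

If that overlap is troublesome, use 4-mercaptobenzoic acid and read near 1078 cm⁻¹. If you try other thiophenols, favour electron-withdrawing para groups such as cyano, which help preserve the negative charge that keeps the gold dispersed. Donors such as amino, hydroxy and methoxy can make it aggregate. If the signal is weak, move to 60 to 80 nm gold or nanostars, which enhance better at 785 nm.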